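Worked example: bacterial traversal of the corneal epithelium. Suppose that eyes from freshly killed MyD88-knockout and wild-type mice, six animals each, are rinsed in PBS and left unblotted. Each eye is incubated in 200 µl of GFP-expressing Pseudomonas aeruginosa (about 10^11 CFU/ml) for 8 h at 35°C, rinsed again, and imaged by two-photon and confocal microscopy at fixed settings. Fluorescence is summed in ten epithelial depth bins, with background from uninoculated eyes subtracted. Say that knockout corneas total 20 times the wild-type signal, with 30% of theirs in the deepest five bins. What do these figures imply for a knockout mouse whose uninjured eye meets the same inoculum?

Let's put the arithmetic up first. If we call the wild-type total 1, the knockout total is 20, of which 6 lies in the deeper half. The deep knockout signal alone is thus six times the entire wild-type signal.

Could the optics produce that? Light is attenuated with depth, while bright surface bacteria can spill signal into lower bins. But spill would hardly put 30% into the deeper half of an optically sectioned epithelium, and attenuation works the other way. We can accept real penetration, particularly if individual bacteria are visible there.

Now we ask what separates these eyes from the mouse we want to predict. Each sits for eight hours with about 2 × 10^10 bacteria and no blinking, tear renewal or recruited neutrophils. A living eye holds only a few microlitres, and an awake mouse would clear most of the inoculum over roughly minutes to an hour. What remains faces tear mucins, antimicrobial proteins and IgA. Sustained exposure probably differs by orders of magnitude, which is ample to change the outcome.

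We might hope this cancels because both genotypes were excised. That requires the bath to multiply both signals by the same factor, yet traversal depends on bacteria staying long enough to attach and overcome local defences. Clearance could leave both genotypes near zero, with the knockout's weakness exposed only by prolonged soaking. MyD88 loss also impairs neutrophil recruitment, so any infection that did start could be worse in the knockout. Neither the ratio nor the depth distribution is protected.

We can conclude that MyD88 helps the isolated eye resist bacterial colonisation and traversal, but we cannot carry the 20-fold or 30% figures over to a living mouse. Its uninjured eye will most likely clear most of the inoculum and show much less penetration, possibly none. To learn whether any susceptibility remains, we need to inoculate unblotted eyes in living mice of both genotypes, control the time under anaesthesia, and measure depth profiles and viable counts.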